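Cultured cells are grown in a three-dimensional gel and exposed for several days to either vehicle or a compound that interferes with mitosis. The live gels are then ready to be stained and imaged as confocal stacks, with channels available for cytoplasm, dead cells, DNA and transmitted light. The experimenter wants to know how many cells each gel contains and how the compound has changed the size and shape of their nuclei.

Define each cell by its body, and treat the state of its nucleus as a measurement.

The reason follows from what produces a DNA spot. Suppose I cells have intact nuclei, F have nuclei broken into an average of k pieces, and U have no detectable nucleus. The true count is N = I + F + U, but nuclear segmentation returns I + kF. Fragments inflate the count, while U disappears without warning. With a compound such as FDI-6, U can approach half of N, though that magnitude rests on one compound at high dose. A dead-cell dye cannot recover these cells if their membranes still exclude it. Obtaining N therefore requires a signal independent of DNA.

1. Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst 33342 for the final 8 minutes.
2. Segment calcein without nuclear seeds or roundness filters, since affected cells may be thin. Add ethidium-positive cells and flag bodies visible only in transmitted light.
3. Give each body one row. Report inseparable clusters separately as colonies, by number and size.
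4. Segment DNA independently. Set thresholds from background and vehicle cells at matching depths, and choose debris cutoffs that retain treated fragments.
5. Assign each piece to its enclosing body. Record fragment count, total nuclear size, and intact, fragmented or undetectable status. Leave size and shape missing for undetectable nuclei.
6. Report N, F/N and f = U/N per gel. Present nuclear measurements beside f, because they describe only the fraction 1 − f.

Validate against blinded manual body counts in every condition, expecting f near zero in vehicle. Search full stacks for out-of-plane nuclei, and image unstained treated gels for compound fluorescence. Before claiming DNA loss, confirm with another DNA dye or lamin staining after fixation. Calcein signal does not establish that a cell can divide.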